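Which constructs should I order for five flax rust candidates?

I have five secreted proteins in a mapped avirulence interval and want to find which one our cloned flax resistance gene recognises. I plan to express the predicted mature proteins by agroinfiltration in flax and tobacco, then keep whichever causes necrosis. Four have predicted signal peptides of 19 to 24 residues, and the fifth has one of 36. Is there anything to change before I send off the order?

Best answer: The 36-residue prediction stands out, because signal peptides usually run to about 15–30 residues. In flax and tobacco, a real flax rust effector cut at such a long predicted boundary can lose most or all of its ability to trigger cell death, even though the intact protein causes strong necrosis. The cut may remove residues the mature protein needs, or the shortened protein may accumulate poorly. A full-length construct helps either way.

Keep your mature forms too. In flax, an effector with an ordinary signal peptide can fail at full length and give a response only once that peptide is gone. A negative from either form alone is therefore inconclusive.

1. Obtain the whole coding sequence of each gene, and design a full-length and a predicted mature version.
2. For the fifth gene, add deletions of the first 20, 26 and 32 residues. Run a second predictor and include its boundary if it differs.
3. Give every truncation an in-frame start codon and retain the stop codon. Put all inserts in one 35S vector, so that a vector effect cannot be mistaken for an effect of the cut.
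4. Suspend Agrobacterium at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone.
5. Infiltrate flax with and without the resistance gene, and score after 8–10 days.
6. For tobacco, mix the candidate and resistance-gene cultures 1:1, and score after 5 days.
7. If a truncation is inactive while another version works, infiltrate it beside the nearest active construct in the same vector. A difference that persists implicates the truncation, so continue with the active version.

Order ten paired constructs plus the three or four extra truncations, and keep any candidate for which at least one form causes necrosis that depends on the resistance gene.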